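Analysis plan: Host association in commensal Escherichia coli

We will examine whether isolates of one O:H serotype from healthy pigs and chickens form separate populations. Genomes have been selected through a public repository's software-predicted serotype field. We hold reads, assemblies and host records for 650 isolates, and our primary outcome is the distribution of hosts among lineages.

A repository's serotype is the output of one software run, and repeating that run locally may give another answer. Systematic differences could admit a related serotype that we would mistake for a host-associated lineage. The evidence comes from Salmonella and is limited, so we will measure the discrepancy here.

We will rerun the repository's predictor on all isolates and add a second E. coli typing tool. Pairwise agreement will be matches divided by isolates compared. Conflicts will be grouped by alternative antigen, with partial calls and suspected mixtures handled separately.

For each group, we will build a fliC or O-antigen locus tree containing undisputed isolates and serologically confirmed references. Core genome allele profiles and gene content will be clustered separately. Names borrowed from the nearest reference will not break ties, since close relatives can differ antigenically.

Exclusion will require local calls, the antigen tree and clustering to agree against the repository. Groups that are merely divergent will remain unresolved, and host association will be estimated with and without them. Members deposited under other serotypes will remain unsampled.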